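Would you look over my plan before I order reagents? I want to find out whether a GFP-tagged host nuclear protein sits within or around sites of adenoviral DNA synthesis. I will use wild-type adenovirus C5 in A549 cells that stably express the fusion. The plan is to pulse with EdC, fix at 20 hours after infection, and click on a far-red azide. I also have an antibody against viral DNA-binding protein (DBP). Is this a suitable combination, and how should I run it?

Yes, this combination suits your question. The host line is the thing to check with EdC, because in HEK293 and HER911 cells it fails to give useful labeling of adenoviral DNA despite ongoing replication. Work in those lines calls for 5-vinyl-2′-deoxyuridine and the acridine orange–tetrazine AO-6MT. You are using wild-type virus in A549, where EdC labels replication compartments well. Your far-red azide also keeps the DNA signal clear of GFP, whereas acridine orange would overlap with it.

Begin with infected coverslips for the experiment and an extra infected one that will get no EdC. The extra coverslip will show background from the click stain. Add an uninfected, EdC-pulsed coverslip so that you can see the normal distribution of your protein and the appearance of cellular DNA synthesis.

Start the pulse at 16 hours after infection with 2.5 µM EdC. Four hours later, rinse the cells, fix them, and permeabilize them.

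Next, immunostain DBP, using a secondary antibody in the orange-red channel between GFP and your azide. EdC can enter host DNA too, so DBP is what identifies a labeled region as a viral compartment.

Mix the copper click cocktail just before use, following the supplier's directions, and stain all the coverslips with the far-red azide for about 2 hours in the dark. Copper can dim GFP, so choose a formulation compatible with fluorescent proteins. Wash thoroughly and mount.

On the confocal, collect the three channels sequentially and keep the settings constant across samples. Use the coverslip without EdC to set the far-red threshold. Then draw intensity profiles through compartments positive for both DBP and EdC to see whether GFP peaks inside them or at their edges.

Order the EdC and far-red azide, and proceed as you planned.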